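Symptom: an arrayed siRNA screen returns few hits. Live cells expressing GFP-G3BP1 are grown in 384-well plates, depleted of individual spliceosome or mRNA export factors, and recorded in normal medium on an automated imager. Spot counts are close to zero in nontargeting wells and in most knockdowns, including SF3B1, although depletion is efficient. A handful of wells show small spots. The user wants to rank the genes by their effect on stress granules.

Repeat the screen on paired plates, giving one 0.25 mM arsenite for the last 30 minutes. Unstressed wells already read near zero, so a knockdown that abolishes assembly looks inactive. Under challenge, nearly all control cells should form granules, and splicing knockdowns can emerge as suppressors.

Rank genes by the percentage of positive cells relative to stressed nontargeting wells. Record spot area too, nested within independent runs, and sample several depletion times. Confirm leading hits with thapsigargin and, where available, a chemical inhibitor.

Treat the original spots as "stress-like granules" until characterized, because G3BP1 also enters other assemblies. Beside arsenite controls, stain for eIF3b, eIF4B and RPS6, test cycloheximide (100 μg/ml, 30 minutes) and ISRIB pretreatment (5 μM, 3 hours), and measure the ratio of phosphorylated to total eIF2α. Missing markers, resistance to both drugs and an unchanged ratio together argue against canonical granules, although no single result is decisive.

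These conditions are established in very few cell lines, so optimize them on a pilot plate.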